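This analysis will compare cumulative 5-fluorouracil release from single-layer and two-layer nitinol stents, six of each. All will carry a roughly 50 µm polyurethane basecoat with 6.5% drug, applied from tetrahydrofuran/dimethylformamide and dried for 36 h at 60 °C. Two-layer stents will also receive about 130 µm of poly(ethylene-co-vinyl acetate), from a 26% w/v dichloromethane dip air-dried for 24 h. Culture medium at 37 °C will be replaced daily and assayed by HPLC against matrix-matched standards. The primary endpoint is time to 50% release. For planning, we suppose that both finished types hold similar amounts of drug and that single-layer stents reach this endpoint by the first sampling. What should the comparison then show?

Two-layer stents should reach 50% release later, with a smaller initial burst and a flatter cumulative curve. The drug must cross a hydrophobic, initially drug-free layer more than twice as thick as the basecoat, and polar 5-fluorouracil partitions poorly into that polymer.

This reading could fail if the dichloromethane dip stripped drug from the basecoat or carried much of it into the topcoat. However, 5-fluorouracil is poorly soluble in dichloromethane, which leaves little scope for redistribution during a dip and rapid drying, and the finished stents hold similar amounts. Daily medium replacement and the assay are common to both groups, so neither should create a difference.

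The expected reading therefore holds, and a longer time to 50% release will be attributed to the topcoat acting as a diffusion barrier. Single-layer stents will be reported as reaching the endpoint within one day, and two-layer times will be given with their spread across the six stents. We expect a delay of days or longer, with any fold increase stated as a lower bound.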